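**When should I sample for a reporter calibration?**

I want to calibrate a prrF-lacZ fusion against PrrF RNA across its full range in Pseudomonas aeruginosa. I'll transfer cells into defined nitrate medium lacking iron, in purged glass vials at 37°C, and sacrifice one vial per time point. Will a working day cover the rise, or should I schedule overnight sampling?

**Best answer**

Your schedule assumes that longer deprivation brings more response. When the thing withheld also powers the cell, though, waiting may only prolong inactivity. Nitrate respiration is expensive in iron, probably too expensive for your cells to respond without any. Every point could sit near baseline, making a good reporter look useless.

In anaerobic nitrate cultures, leaving iron out can all but stop division while PrrF and pvdS barely move. Stalled growth and low cellular iron therefore can't tell you when to sample. Supplying iron along with calprotectin, an Fe(II)-binding protein, can give both growth and strong induction.

Experience varies among labs, so check before booking any nights. Compare omission with 0, 10 and 20 µM calprotectin in medium containing 5 µM Fe(II) and 1 mM calcium. Pick the lowest dose that raises PrrF RNA while viable counts increase, and space your samples up to about eight hours.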